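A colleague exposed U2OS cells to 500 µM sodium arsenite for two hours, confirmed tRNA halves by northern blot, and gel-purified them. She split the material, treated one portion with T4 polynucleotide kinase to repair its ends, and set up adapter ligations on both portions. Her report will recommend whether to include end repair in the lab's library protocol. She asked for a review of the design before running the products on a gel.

Most people who need tRNA halves would reach for arsenite first, and here that is a sound choice. Her comparison begins after purification, and her recommendation concerns an enzyme step performed in a tube.

An objection would arise if she attributed the fragments to oxidation. The antioxidant N-acetylcysteine leaves arsenite's cleavage intact while wiping out that caused by menadione, which makes 100 µM menadione for two hours the appropriate treatment for that purpose. Abundant halves require both RNase escape from RNH1 and oxidative inhibition of the RTCB ligase. Arsenite supplies the former, peroxide the latter, and menadione both. Nothing in her report depends on that distinction.

She should run the products with a no-ligase control, probe for the 5′ half of tRNA-Gly-GCC, and divide ligated signal by total signal in each lane. If repair reproducibly raises that fraction, it belongs in the protocol. Her methods should call the material arsenite-induced halves. Because induction results are inconsistent between groups, she should keep checking each fresh batch by blot. The design can stand.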